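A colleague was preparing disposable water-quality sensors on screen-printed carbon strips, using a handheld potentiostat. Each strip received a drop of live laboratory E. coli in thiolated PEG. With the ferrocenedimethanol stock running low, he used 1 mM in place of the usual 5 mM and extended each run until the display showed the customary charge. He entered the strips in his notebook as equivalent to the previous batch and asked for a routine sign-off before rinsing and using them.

The displayed charge accumulates whenever mediator is oxidized at the carbon, including mediator that has come back without crosslinking any PEG. Live bacteria probably drive such a cycle by reducing it. At low concentration they can cancel most of the oxidant supply, so these strips may carry very little gel despite their normal readings. Sign-off should wait.

He should obtain more stock and restart at 5 mM and +0.8 V, allowing for the strip's reference electrode. To economize later, he should test 0.5–5 mM for 10–120 s with cells, a fixed settling interval and about 0.1% fluorescent PEG. Confocal stacks of rinsed strips will give thickness and cell count to plot against charge at each concentration. Wherever thickness fails to rise, more mediator is needed. Gelation with inert beads under those conditions would implicate the bacteria. He should adjust duration only safely above that range.

The approximate 2 mM threshold comes from one formulation on ITO and runs up to two minutes, so he must establish the value for carbon himself.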